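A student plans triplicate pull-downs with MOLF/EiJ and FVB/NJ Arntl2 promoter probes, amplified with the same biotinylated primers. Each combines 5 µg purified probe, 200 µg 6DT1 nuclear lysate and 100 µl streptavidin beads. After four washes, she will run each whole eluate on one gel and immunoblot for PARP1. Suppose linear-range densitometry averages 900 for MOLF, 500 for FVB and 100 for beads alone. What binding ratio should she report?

The comparison depends on both lanes representing similar amounts of bait. For a probe of roughly 500 base pairs, 5 µg is about 15 pmol. A typical 100 µl portion of streptavidin beads can hold roughly 10 µg or more of such DNA, so capture should be similar. Unequal recovery would have to approach twofold to erase the difference, which is unlikely with matched DNA, primers, lysate and beads across triplicates. Loading each whole eluate preserves that matching, whereas equalising eluted protein could remove a real difference.

PARP1 also binds DNA ends. The lysate might supply roughly a few picomoles, so ends could capture an appreciable share, and beads alone would not measure this. However, both probes carry the same ends in essentially equal numbers. Shared end binding or depletion of PARP1 would tend to compress a sequence-dependent difference rather than create one.

Subtracting the bead background gives (900 − 100)/(500 − 100) = 2.0. She should report that the MOLF probe recovered twice as much PARP1 as the FVB probe under these conditions, describing this as relative binding in lysate rather than a ratio of affinities.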